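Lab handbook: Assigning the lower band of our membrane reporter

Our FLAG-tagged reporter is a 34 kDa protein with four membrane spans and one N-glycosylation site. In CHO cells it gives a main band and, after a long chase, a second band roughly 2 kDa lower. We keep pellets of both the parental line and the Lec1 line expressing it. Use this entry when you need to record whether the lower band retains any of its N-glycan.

Above all, run Endo H and PNGase F digests of the reporter in neighbouring lanes before assigning the band. Endo H leaves one GlcNAc, which can lift a membrane protein of this size visibly above the sugar-free PNGase F product despite weighing only 203 Da. A PNGase F lane alone cannot show whether your gel would notice that last sugar.

1. Start with a Lec1 pellet. Its glycans remain Endo H-sensitive, and a resistant glycan would not yield the one-sugar standard.
2. Denature in 1% SDS at room temperature, because boiling can aggregate membrane proteins.
3. Divide the extract into untreated, Endo H and PNGase F tubes. Add excess nonionic detergent before PNGase F, which SDS inhibits. Digest fully so that each standard is one species.
4. Load the tubes in that order, followed immediately by the chase sample. Adjust the amounts to give fine bands of equal strength, since a heavy band can cover the gap.
5. Look for three heights: untreated at the top, Endo H about 1 kDa or more below it, and PNGase F a little lower still. Repeat the run to exclude lane distortion. If the digests do not separate consistently, record that the gel cannot distinguish one sugar from none.
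6. If they do separate, score the chase band against both. A match to PNGase F supports full deglycosylation, and a slightly higher position suggests remaining sugar.
7. Treat some chase sample with PNGase F. A shift of the lower band confirms N-glycan. Do not score an unmoved band as sugar-free, because tiny shifts can be missed and single GlcNAc stubs resist cleavage.

Single-sugar resolution has only limited, qualitative support and may fail with short gels, fuzzy bands or larger fusions. PNGase F also turns the attachment asparagine into aspartate, which may affect migration. To name any remaining sugars, use mass spectrometry or NMR.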